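How much protein does a normal phenotype prove is there? Very little, judging by my reading on Mycobacterium marinum. Putting back its deleted esxB and esxA genes can restore growth in amoebae while EsxA remains invisible on a blot. Growth probably plateaus at a trace of protein, and any such plateau makes very different states look identical.

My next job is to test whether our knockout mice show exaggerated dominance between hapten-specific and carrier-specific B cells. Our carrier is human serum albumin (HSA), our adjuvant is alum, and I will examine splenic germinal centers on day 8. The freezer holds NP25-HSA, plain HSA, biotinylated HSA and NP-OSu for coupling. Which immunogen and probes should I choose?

I am looking for a change in an outcome that can max out, and on the flat part of a curve I would see nothing. NP's share would be my equivalent of growth in amoebae, with the gene's restraining activity as the unseen protein. With ovalbumin (OVA) as carrier, about 17 or more NP per molecule makes NP so dominant that a competition phenotype can disappear, in mixed chimeras as well. I suspect that NP25-HSA would give me the same false negative, though only a pilot can show whether it excludes carrier binders.

So I will make a series of lighter conjugates and stain wild-type germinal centers with both NP-PE and HSA tetramers. The OVA values, about 3 NP for carrier dominance and 9 for hapten dominance, are only starting guesses for HSA. I need one conjugate on either side of the switch, each leaving both populations countable. Then I will immunize both genotypes and ask whether the knockout raises the dominant-to-subdominant ratio with each.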